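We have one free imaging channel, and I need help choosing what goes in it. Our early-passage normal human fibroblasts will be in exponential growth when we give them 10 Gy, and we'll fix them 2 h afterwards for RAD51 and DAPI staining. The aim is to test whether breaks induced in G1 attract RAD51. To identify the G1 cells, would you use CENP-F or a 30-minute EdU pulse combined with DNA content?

The usual practice is to gate on either stain and assume that the G1 cells were irradiated in G1, but neither stain establishes that. Under your conditions, fibroblasts damaged before division can complete mitosis and show RAD51 foci as G1 daughters. They are low in CENP-F, and they are EdU-negative because their parents had finished replicating before the pulse. The G2 checkpoint cannot be trusted to keep them out.

Give the channel to CENP-F, and put your extra effort into a parallel culture with mitosis blocked. Treat it with 50 ng/mL nocodazole for the hour before irradiation and continuously until fixation. Run vehicle and unirradiated controls with it. Use DAPI to confirm that anaphases and telophases are gone, and check that CENP-F-positive S/G2 nuclei retain their RAD51 foci. Should either test fail, try a different inhibitor of mitosis or track live cells.

Equal G1 signals with and without a working block mean that you can disregard carry-over. If the block reduces the signal, claim at most the rest for G1. If it abolishes the signal, conclude that the damage was inherited and make the block routine.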